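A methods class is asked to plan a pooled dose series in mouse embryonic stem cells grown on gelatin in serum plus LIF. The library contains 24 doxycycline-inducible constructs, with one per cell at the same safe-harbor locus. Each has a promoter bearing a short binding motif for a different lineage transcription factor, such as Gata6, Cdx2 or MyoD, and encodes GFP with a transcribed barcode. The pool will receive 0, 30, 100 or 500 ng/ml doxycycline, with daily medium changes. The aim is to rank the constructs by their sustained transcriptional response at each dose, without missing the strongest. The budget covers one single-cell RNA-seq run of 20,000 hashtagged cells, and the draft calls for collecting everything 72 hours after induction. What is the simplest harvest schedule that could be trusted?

Could a single late harvest miss the strongest construct? It could if strong induction made cells differentiate, arrest or die, so that the best responders vanished before collection. That would be a serious concern if these constructs expressed Gata6, Cdx2 or MyoD. But they carry only binding motifs, and their product is barcoded GFP, so doxycycline is not driving a lineage program.

Could the motifs soak up endogenous factors, or could GFP itself be costly? One short motif at one locus is negligible against the genome's many binding sites. GFP might slow growth slightly, but I would rank by barcode expression per cell, so a modest loss of cells would cost precision without erasing a winner.

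Might the response fade by 72 hours? Daily medium changes replenish doxycycline and LIF, and the shared locus removes differences in position effects. Some silencing remains possible, but a construct that peaks early and then shuts down should rank low for sustained response. Three days should also be ample for the reporter transcript to approach a balance between synthesis and removal.

What if the top dose saturates induction? Constructs might tie there, but the lower doses should help separate them, and an earlier harvest would not relieve that ceiling.

Can I afford more time points anyway? There are 24 × 4 = 96 combinations, giving 20,000 / 96, or about 208 cells each before filtering, if the pool is balanced. A second harvest would halve that to about 104, weakening the comparison I need in exchange for kinetics I was not asked to measure.

I would keep the draft and collect once at 72 hours, with each dose hashtagged, ranking constructs by mean normalized reporter expression alongside their uninduced baselines. I am fairly confident that this will capture the strongest sustained responders, although close neighbors may be indistinguishable.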